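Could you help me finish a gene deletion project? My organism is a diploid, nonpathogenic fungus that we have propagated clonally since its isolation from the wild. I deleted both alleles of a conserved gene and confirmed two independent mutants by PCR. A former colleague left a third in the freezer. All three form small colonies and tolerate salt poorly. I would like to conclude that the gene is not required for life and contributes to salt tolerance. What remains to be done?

The most important job is to compare whole genomes. A wild diploid may be highly heterozygous, and your mutants may have undergone loss of heterozygosity (LOH) across much of a chromosome. The editing can cause this repeatedly, or the deletion can kill every cell that lacks it. Either route gives you three concordant, PCR-positive strains whose behavior may depend on variants you never meant to change.

First, write down how many attempts yielded how many mutants. Difficulty is a warning, though ease is no guarantee.

Second, sequence all three mutants and their immediate parents, including the stock your colleague used. Add single-allele deletions and other edits made the same way, because these show what the procedure does by itself.

Third, find the parent's heterozygous positions and graph the fraction of reads carrying the alternate allele in each strain, chromosome by chromosome. LOH appears as a stretch that leaves 0.5 for 0 or 1. Zoom in around the deletion, where a tract may span less than a kilobase.

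Fourth, divide the depth of each roughly 500-base window by the median nuclear depth and double it. An LOH region near two copies is copy-neutral, one copy means loss, and three means gain. Normal depth alone cannot clear a strain.

Fifth, line up tract ends and surviving haplotypes. If controls show LOH just as often, suspect the procedure. If only nulls show it, especially with the same haplotype near the gene, suspect selection, allowing that a few clones can coincide.

Mutants that keep the parent's heterozygosity and have nothing else suspicious justify "dispensable under the tested conditions." If all have large LOH, you can say only that they live in that changed background, and the salt phenotype is confounded.

To settle viability then, switch off a covering copy in a verified heterozygous strain and sequence whatever survives. For salt tolerance, test sequenced single-allele or partial-function mutants, or pair each null with its own add-back. Rescue will not tell you whether the parent could live without the gene.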